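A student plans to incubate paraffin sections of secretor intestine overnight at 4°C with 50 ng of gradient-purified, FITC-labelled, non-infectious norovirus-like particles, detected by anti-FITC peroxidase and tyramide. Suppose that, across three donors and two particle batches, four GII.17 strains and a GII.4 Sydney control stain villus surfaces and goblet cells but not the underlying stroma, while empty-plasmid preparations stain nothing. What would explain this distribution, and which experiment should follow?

Villus surfaces and goblet cells are where I would expect a secretor's α1,2-fucosylated histo-blood group antigens, but I want to check whether the handling could draw the same picture.

FITC modifies lysines and adds a charged, somewhat hydrophobic group, so it could alter binding or make capsids stick to mucus. Empty-plasmid preparations don't fully test that, since they lack capsids. However, I would expect general stickiness to mark collagen-rich stroma too, and the GII.4 control binds where it should. Tyramide also amplifies endogenous peroxidase and stray antibody binding, but either would appear in the empty-plasmid sections, which are blank.

Then there are the alcohols and xylene, which extract glycolipids during processing. That could hide some ligands, but fixed mucins and membrane glycoproteins keep their sugars, so it doesn't undermine the positive staining.

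I therefore read this as capsid binding to secretor-dependent glycans, mainly on epithelial glycoproteins and mucins, although location alone doesn't establish the ligand. Next I would pretreat adjacent sections with α1,2-fucosidase, alongside buffer-only and heat-inactivated enzyme controls, and confirm removal with the lectin UEA-I. I would use group O tissue, because A and B substitutions hinder the enzyme, and stain non-secretor intestine in parallel. I expect binding to fall markedly after digestion and to be weak or absent in non-secretors.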